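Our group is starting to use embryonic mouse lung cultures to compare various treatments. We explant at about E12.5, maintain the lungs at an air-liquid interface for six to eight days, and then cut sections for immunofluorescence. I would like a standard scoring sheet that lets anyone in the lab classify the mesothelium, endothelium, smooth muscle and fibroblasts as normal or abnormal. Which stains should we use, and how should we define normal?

Define normal from your own cultured controls, and expect that the mesothelium may be unscorable. WT1 and ALDH1A2 outline the lung in embryos, but neither can be assumed to do so after a week in culture, on any surface. A sheet requiring that outline could fail healthy explants.

1. Assemble candidate markers. Choose ACTA2 or TAGLN for smooth muscle and POSTN for fibroblast matrix. Prefer EMCN for endothelium, because KDR can be unreliable even where vessels persist. S100A4 can label fibroblasts, though it may show only part of its in vivo pattern.

2. Grow independent control explants in your actual medium to the final culture age, and test every candidate on them.

3. Process uncultured lung identically in the same staining run. E14.5 sections are suitable for WT1 and ALDH1A2. If these stain correctly while the explants do not, suspect a culture effect. If both fail, troubleshoot the staining first.

4. Keep a marker only if it repeatedly labels the expected structure across the cultured controls. Using WT1 and ALDH1A2 together offers no protection, since both can fail.

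5. Print this instruction on the sheet: "Missing, patchy or misplaced WT1 or ALDH1A2 is not, on its own, evidence of damage, poor handling or a treatment effect." Unless your controls validate them, have scorers enter "not assessable" and skip surface coverage.

6. If a project depends on the mesothelium, use uncultured lungs. You could also fix explants at intervals from the day of dissection to learn how long the markers hold, or validate a separate lineage label.

7. Have someone apply the finished sheet to blinded controls. Rewrite or remove any criterion that classifies them as abnormal.

The evidence behind these cautions is sparse and qualitative. It does not establish when or why the patterns change, or whether mesothelial cells vanish or change identity. Repeat the validation whenever you alter the medium or culture length.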